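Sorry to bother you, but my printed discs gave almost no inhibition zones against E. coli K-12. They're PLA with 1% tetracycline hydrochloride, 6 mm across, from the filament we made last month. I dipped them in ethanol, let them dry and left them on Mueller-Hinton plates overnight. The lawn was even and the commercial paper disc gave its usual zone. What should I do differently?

Most likely too little tetracycline is getting out of the plastic, so I'd skip the ethanol dip and measure release before printing more. Your even lawn and normal control zone show that the assay is working.

There are three causes worth considering, in this order:

- The drug is trapped. PLA is glassy at 37 °C, so mainly surface drug escapes overnight. A disc 1 mm thick holds about 350 µg, and releasing 1% of that gives just 3.5 µg, against 30 µg in a standard paper disc. Sand the face and seat it on 10 µL of sterile saline for good contact.
- The ethanol removed the accessible drug. Print onto a clean surface and handle with sterile forceps instead. Avoid UV sterilisation, as tetracycline is light sensitive.
- The drug degraded during extrusion, printing or storage. Browning is a warning sign. Use dry filament, print as cool as you can and store it dark with desiccant.

To separate these, plate dipped, undipped and freshly sanded discs in triplicate, alongside unprinted filament, plain PLA and the paper control. Refrigerating the plates for two hours before incubation gives the drug a head start, though the control zone will grow too. If undipped beats dipped, the ethanol is responsible. If only sanded discs work, the drug is trapped. If only the filament works, suspect printing heat.

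Meanwhile, soak three undipped discs in 1 mL of PBS each for 24 hours at 37 °C in the dark, and read near 360 nm against standards and a plain PLA extract. If everything is negative, dissolve a disc in dichloromethane, extract into dilute acid and use HPLC to see whether intact drug remains.

If it does, remake the filament with about 10% PEG or 5% drug. If it has degraded, switch to polycaprolactone, which processes near 100 °C. And if you only need an antibacterial surface, try a contact test such as ISO 22196, which can show activity without any zone.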